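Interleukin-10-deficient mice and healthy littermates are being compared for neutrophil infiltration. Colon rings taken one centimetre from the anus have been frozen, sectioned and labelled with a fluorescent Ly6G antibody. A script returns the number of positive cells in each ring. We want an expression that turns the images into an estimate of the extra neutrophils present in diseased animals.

One centimetre from the anus is distal colon, where colonocytes express Ly6G strongly even in health, unlike proximal epithelium. Assuming neutrophils are detected efficiently, the script therefore measures

P = N + E,

where N counts neutrophils and E counts Ly6G-positive colonocytes. In healthy rings, N is nearly zero, so P mostly reflects E. Subtracting controls gives

ΔP = ΔN + ΔE.

This equals ΔN only if E stays constant. However, inflammation can expand that population and ulceration can remove it, so even the sign of ΔP can mislead. An isotype control cannot estimate E, because the binding is specific.

Two unknowns require further information. Stain for EpCAM, neutrophil elastase and DAPI, classify epithelium first, and obtain N directly by counting elastase-positive, EpCAM-negative cells. Resolve overlapping cells within crypts manually.

Since oedema enlarges area, calculate for each mouse

D = N / L,

where L is the length of muscularis mucosae examined. The difference in mean D between groups estimates the extra infiltration. This procedure is reasoned but not benchmarked, so confirm nuclear shapes and check that healthy littermates give D near zero.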